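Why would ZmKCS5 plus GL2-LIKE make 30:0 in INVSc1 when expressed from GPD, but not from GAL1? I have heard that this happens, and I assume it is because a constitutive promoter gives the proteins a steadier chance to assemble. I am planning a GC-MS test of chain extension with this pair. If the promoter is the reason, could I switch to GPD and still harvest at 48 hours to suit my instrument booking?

The difference is real, but its cause is unsettled. With GAL1, galactose and 48 hours, your pair roughly doubles the existing very long chain fatty acids and stops at 28:0. With GPD, glucose and 72 hours, it makes 30:0. Three things change together, so the sugar or the additional day could explain it as well as the promoter could. Harvesting early might discard the very thing you need, whereas the complete regime works regardless. Keep wild-type INVSc1, express both genes from GPD in selective glucose medium, and move your booking to allow 72 hours.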